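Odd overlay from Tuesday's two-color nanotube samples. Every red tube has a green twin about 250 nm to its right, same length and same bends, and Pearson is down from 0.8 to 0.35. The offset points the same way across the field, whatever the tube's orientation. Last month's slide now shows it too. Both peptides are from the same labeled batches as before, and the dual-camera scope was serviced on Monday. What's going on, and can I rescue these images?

Your two cameras are almost certainly out of register after Monday's service, and the images should be recoverable. Identical twins with a fixed offset are the same tube recorded in two places, and last month's slide showing it too puts the fault in the microscope. A 250 nm shift is about the apparent width of a tube, so it can easily explain that drop in Pearson.

Before anyone adjusts the scope, image 100 nm multicolor beads, such as TetraSpeck, with Tuesday's objective, dichroic, binning and camera region. Aim for a few dozen well-separated beads across the field, and take a short z-stack to catch any focus mismatch. The beads should show the same offset, and they record the misalignment you need to undo.

Fit a transform from the bead positions, using Fiji's descriptor-based registration or similar. A translation may be enough, but use an affine fit if errors grow toward the edges. Check it on a second bead field, aiming for residuals below about 50 nm. Then apply that one transform to copies of all Tuesday's images, crop the unshared borders, and recalculate Pearson with your usual masks and background subtraction. It should return to around 0.8 if the samples are like the earlier ones.

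If the scope has already been realigned, derive the shift from any images you took of last month's slide while it was misaligned. Failing that, estimate one shift by cross-correlation on a few of Tuesday's fields and test it on the rest. Avoid optimizing each image separately, because that biases the overlap you are trying to measure, and state the correction in your methods.

Once you have the calibration, ask the facility to realign the cameras and warn anyone who has used them since Monday. Until then, you can take both channels sequentially on one camera if the filters allow. A bead image at the start of each session will make any recurrence easy to fix.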